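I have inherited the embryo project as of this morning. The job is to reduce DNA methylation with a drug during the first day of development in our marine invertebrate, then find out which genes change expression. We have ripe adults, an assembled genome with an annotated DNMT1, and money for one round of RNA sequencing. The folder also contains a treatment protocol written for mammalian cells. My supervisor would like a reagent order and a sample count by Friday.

First I need evidence of CpG methylation, since some animals keep DNMT1 without it.

Can I trust the protocol? Probably not. Depending on the species, cytidine analogs may block cleavage, deform embryos without demethylating them, or work only slightly. So I will order several compounds. Zebularine, the best analog for Owenia, goes in at 10, 25, 50 and 100 µM. GSK-3484862, which suits Nematostella where the analogs are toxic, goes in at 5 µM. Each gets a matched solvent control.

Appearance cannot tell me which worked. Alongside scoring development, I need shallow enzymatic methyl sequencing with conversion controls from at least three crosses, giving methylated over total CpG calls. I will keep the lowest dose that reliably reduces that fraction and preserves gastrulation and the body plan, even if it only removes a few percent.

Friday's sample count can therefore cover only the pilot. The main run needs about 8(s/d)² + 2 crosses, using my observed loss d and the standard deviation s of paired differences. I will confirm global loss there too, and leave causal claims until we have genetic support.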